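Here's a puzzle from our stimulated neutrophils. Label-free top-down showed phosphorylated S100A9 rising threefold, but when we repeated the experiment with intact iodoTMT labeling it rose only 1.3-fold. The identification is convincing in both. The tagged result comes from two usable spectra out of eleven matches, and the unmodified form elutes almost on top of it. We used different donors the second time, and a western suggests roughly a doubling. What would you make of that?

The rise is probably real, and I'd trust the 1.3-fold figure least. About twofold is a reasonable working estimate, provided the western was phospho-specific. I'd consider three explanations, in this order:

- The tagged ratio is weakly measured and probably compressed. Full-length human S100A9 has one cysteine, hence one tag, and nine unusable spectra suggest reporters near the noise. Intact proteins release reporters poorly at energies suited to sequencing, so this can happen even with a convincing identification. Even a little co-isolated, unchanged tagged protein would pull the ratio toward one. At charges of 10–16, the unmodified form sits only 5–8 m/z away, so a wide window could admit it, while its oxidized or adducted forms could enter a narrower one.
- The donors responded differently. Neutrophils vary considerably, and activation during isolation raises baseline phosphorylation, shrinking the fold change. Compare each donor with their own control, keeping handling, timing and phosphatase inhibitors identical.
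- The experiments measured different forms. The shorter S100A9 form lacks the cysteine but can still be phosphorylated at Thr113, so it gives no reporters. If your label-free figure combined the forms, recalculate it for the full-length one alone.

Start with the data you have. Inspect the isolation windows, collision energy and reporter signal-to-noise for those two spectra, and check that the label-free control peak is well above noise, since a marginal baseline could inflate the threefold result. Then, if lysate remains, run both donor sets on one phospho-Thr113 blot with total S100A9 alongside. A doubling in the very samples that gave 1.3 points to the tagged measurement, whereas a smaller rise in that set points to the donors.

For a rerun, target two or three clean charge states across the elution peak with a window of about 2 m/z (narrower costs scarce signal), injection times around 500 ms and a separate reporter scan at about 80% HCD alongside 25% CID for identification.

If reporters stay weak, go label-free and report the phosphorylated fraction of S100A9 for each donor. Coelution helps you there, because both forms are measured in the same spectra.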